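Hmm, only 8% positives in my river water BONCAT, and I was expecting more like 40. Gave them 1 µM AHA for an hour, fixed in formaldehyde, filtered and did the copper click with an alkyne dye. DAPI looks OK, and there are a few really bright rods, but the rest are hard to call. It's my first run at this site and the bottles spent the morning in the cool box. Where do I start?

I'd suspect weak labelling first. The bright rods suggest the click worked, but 1 µM AHA for an hour is a light dose for river water, especially with chilled cells. Work through it in this order:

1. Compare your images with a killed or no-AHA control at identical exposure, setting the cutoff at the control's 99th percentile. If you have neither, click some leftover water fixed without AHA. A dark control with slightly brighter live cells points to underlabelling.
2. If the control glows, background is hiding your positives, which is common with alkyne dyes. On a spare section, cut the dye to 1 to 2 µM, use fresh ascorbate, and add 50% ethanol washes. If it persists, switch to HPG with an azide dye.
3. Next trip, keep the water at river temperature and start promptly. Compare 1 and 50 µM AHA for one and three hours, since natural methionine competes for uptake, and include both controls. Add one bottle held in the cool box to see what chilling cost you.

Choose the lowest dose and shortest time at which the percentage levels off. If it stays near 8% with bright positives and clean controls, believe it, since 40% may simply not apply at this site.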